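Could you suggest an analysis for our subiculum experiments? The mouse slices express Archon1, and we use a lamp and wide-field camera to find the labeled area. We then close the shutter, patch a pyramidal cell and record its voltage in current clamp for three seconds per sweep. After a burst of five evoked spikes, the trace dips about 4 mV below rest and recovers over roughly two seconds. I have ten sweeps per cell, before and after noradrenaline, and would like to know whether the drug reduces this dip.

Measure the dip as an ordinary slow afterhyperpolarization, relative to the voltage just before the burst, and compare the two conditions within each cell.

A late dip would need more caution if it came from lamp-excited Archon1 fluorescence averaged over tissue. Such recordings can fade by several percent in a few seconds, whatever the indicator's photostability under a laser, and the fading can resemble hyperpolarization. Your trace comes from the pipette, with the shutter closed. Fluorescence contributes nothing to it, so you need no optical drift correction or unlabeled slices.

1. Apply your normal recording criteria for stable access resistance and resting voltage. Confirm that the starting voltage was similar in both conditions, because it affects the driving force for the current.
2. Keep sweeps containing all five spikes, since the size of the afterhyperpolarization depends on spike number. Exclude sweeps with spontaneous spikes in the measurement period, using the same rule throughout.
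3. For each sweep, take the mean voltage over the 200 ms before the burst and subtract it from the whole trace.
4. Align the sweeps to the end of the stimulus and average them separately for each cell and condition.
5. Measure the mean deflection in a fixed window, such as 400 to 600 ms after the burst, which largely avoids the faster afterpotentials. You can also integrate the deflection over a fixed interval covering the recovery.
6. Calculate the drug-minus-control difference for each cell. Report the mean difference with its confidence interval, treating cells as the observations and accounting for cells that came from the same animal.

As in any whole-cell drug experiment, a washout or vehicle time control helps to separate the drug's action from rundown. With that routine check, a smaller deflection can be read as a reduced afterhyperpolarization.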